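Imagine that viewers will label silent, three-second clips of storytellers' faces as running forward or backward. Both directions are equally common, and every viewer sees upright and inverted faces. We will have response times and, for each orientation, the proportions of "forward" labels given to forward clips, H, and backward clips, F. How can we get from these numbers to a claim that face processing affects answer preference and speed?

Each label can be modelled as noisy evidence compared with a threshold. With z the inverse cumulative normal, equal-variance Gaussian noise gives z(H) = d′/2 − c and z(F) = −d′/2 − c. Hence c = −[z(H) + z(F)]/2, which locates the threshold without revealing what set it.

Upright faces show lower c and slightly faster responses when orientations are interleaved, but not evidently when blocked. Their higher d′ survives both. Interleaving's causal role is unconfirmed, so vary only the arrangement, comparing interleaving with counterbalanced single-orientation blocks. Test the arrangement-by-orientation interaction on c and log time, and call reliably reduced gaps design-dependent.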